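In a test tube, a yeast DNA polymerase can push aside a nicked strand and make background repair product. Add slightly more mismatch sensor than there is sliding clamp, and this product nearly vanishes, possibly because the sensor takes up the clamp that the polymerase needs.

Similarly, two enzymes that each raise output when anchored on yeast fat droplets can yield less together than the better one alone, probably because the surface is crowded. In each case, demand rises while a common resource stays fixed.

Consider a worked case.

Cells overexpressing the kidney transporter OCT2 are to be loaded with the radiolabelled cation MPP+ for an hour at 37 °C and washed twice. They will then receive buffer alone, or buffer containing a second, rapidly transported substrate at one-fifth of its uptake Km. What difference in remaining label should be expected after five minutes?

Here too a newcomer draws on a fixed resource, and may leave less for its original user. The carrier corresponds to the clamp or the droplet surface. The usual calculation gives 17% outside occupancy and predicts slightly faster efflux by exchange. But the newcomer also collects inside, where uptake constants don't apply, so the label could instead leave more slowly.

The related carrier OCT1 behaves this way. Sumatriptan, well below its uptake Km, roughly doubles retention of preloaded dobutamine within two minutes, possibly by blocking from within. Neither low occupancy nor a lack of uptake inhibition guarantees a small effect. For OCT2 this is only a suspicion, so leave the direction open. Measure remaining label at zero, 30 seconds, and 2, 5 and 10 minutes, with empty-vector controls. A transporter-dependent treated-to-buffer ratio above one would show inhibited efflux.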